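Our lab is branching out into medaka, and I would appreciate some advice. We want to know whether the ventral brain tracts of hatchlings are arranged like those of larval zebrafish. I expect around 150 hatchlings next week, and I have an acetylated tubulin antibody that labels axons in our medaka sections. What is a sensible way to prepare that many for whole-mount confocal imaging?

Hold off on putting them all in paraformaldehyde, which could commit you to twelve hours or more of removing eyes and jaws. Zebrafish larvae fixed in trichloroacetic acid (TCA) and briefly digested release their brains with a swirl. I cannot promise that medaka will, so test your earliest hatchlings.

Anesthetize them and fix for several hours at room temperature in 2% TCA in PBST, which is phosphate-buffered saline (PBS) with 1% Triton X-100. Wash well. Rock three small batches at room temperature in 1 mg/mL collagenase in PBS for 10, 15 and 20 minutes, stopping early if the bodies come apart. Rinse several times in PBST, swirl gently in a dish, and count intact brains per hatchling.

After blocking, use your primary at 1:1,000, wash, and add secondary at 1:500, allowing a night at 4°C for each. Look for unbroken ventral tracts by fluorescence, as TCA leaves bright-field structure vague. It also spoils some antigens, so compare the staining with a few dissected paraformaldehyde controls. Scale up the best condition, or dissect if none works.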